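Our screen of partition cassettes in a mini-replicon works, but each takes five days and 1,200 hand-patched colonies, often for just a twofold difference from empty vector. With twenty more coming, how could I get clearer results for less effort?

I would replace patching with a colony colour readout and make the empty vector disappear faster. The first removes most of the labour, while the second widens the gap: if the control is still 40% retained, even a perfect cassette can only look 2.5-fold better.

1. Put constitutively expressed full lacZ in the backbone and use a lac deletion host such as DH10B. Plate 200 to 300 colonies per sample on nonselective X-gal and count from photographs, scoring sectored colonies as positive because their founders carried the plasmid. Patch about 50 of each colour once to validate it.

2. Pilot the empty vector and a known good cassette, and choose an endpoint where the control is about 5% retained. If that takes more than 40 generations, use a lower-copy replicon, such as mini-F or mini-R1 stripped of its stability systems.

3. Passage in deep-well plates, with three independent transformants per cassette and both controls in every run. Each 1:1,000 dilution gives ten generations, so morning and evening transfers give about twenty a day if the cultures regrow fully.

4. Screen using only time zero and that endpoint, and save full time courses for hits and borderline cases. Freeze a glycerol copy at each transfer so that you can revisit other times without starting again.

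5. Compare loss rates, estimated as the natural log of starting over final retention, divided by generations. Starting from 100%, retention of 80% versus 40% is about a fourfold difference in rate, so your existing results may be clearer than they look.

If your weak cassettes are type Ia, ParB may be spreading into the backbone and silencing replication genes. To block it, try flanking one cassette, including parS, with symmetric lac operators and putting lacIq on the backbone to keep them occupied. Omit IPTG, and compare retention with and without lacIq against matched empty vectors before cloning the rest.

If you have a flow cytometer, constitutive GFP avoids plates altogether, provided it is bright enough at low copy. If recloning is unattractive, spot serial dilutions on agar with and without antibiotic, which resolves tenfold differences well but twofold ones poorly.

Check growth rate and copy number for the winners, since either can change retention without any improvement in partitioning.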